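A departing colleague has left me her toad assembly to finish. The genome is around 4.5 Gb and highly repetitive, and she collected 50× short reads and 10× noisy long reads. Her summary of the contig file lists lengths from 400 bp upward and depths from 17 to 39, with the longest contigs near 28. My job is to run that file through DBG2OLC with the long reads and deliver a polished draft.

Do I need to remove anything first? Raw contigs from a genome like this usually include very deep collapsed repeats, which make unrelated long reads appear to overlap, along with shallow errors and uninformative scraps. Those would need to go. But her file spans only about 0.6 to 1.4 times the depth of its longest contigs, and nothing is under 400 bp. Everything already lies in the single-copy range at a useful length, so cutting further would just cost me good anchors. I'll run the file as it stands, reuse it for consensus, and polish with the short reads.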